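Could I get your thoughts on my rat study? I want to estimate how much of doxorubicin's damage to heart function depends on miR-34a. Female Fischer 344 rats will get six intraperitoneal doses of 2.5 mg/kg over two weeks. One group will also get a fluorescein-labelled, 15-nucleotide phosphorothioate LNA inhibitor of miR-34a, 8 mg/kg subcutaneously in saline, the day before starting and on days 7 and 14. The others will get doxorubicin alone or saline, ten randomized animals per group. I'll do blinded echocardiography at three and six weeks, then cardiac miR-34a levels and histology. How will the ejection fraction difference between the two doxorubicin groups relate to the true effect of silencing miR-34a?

Since only one doxorubicin group receives an oligonucleotide, the comparison includes anything its chemistry does regardless of sequence. Phosphorothioate LNAs can bind proteins, stimulate inflammation and injure liver or kidney, which could in principle change cardiac loading or doxorubicin clearance. To alter your answer, though, that would have to move ejection fraction by several points, against a doxorubicin-induced fall of very roughly 10–20 points. Three weekly subcutaneous doses of 8 mg/kg are a modest exposure, and neither the backbone nor this small amount of fluorescein is likely to protect or harm the heart that much. The six-week scan also comes about four weeks after the last dose, when acute reactions should have passed. A scrambled oligonucleotide group would strengthen the attribution, but I wouldn't expect it to differ much from doxorubicin alone.

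The other question is whether silencing is deep and durable enough. The heart takes up less oligonucleotide than liver or kidney, but LNA inhibitors bind tightly and persist in tissue for weeks, and your schedule covers the period of injury. Substantial inhibition is therefore likely, with some waning by six weeks. Residual inhibitor can interfere with miR-34a quantification and exaggerate knockdown, so recovery of a target such as SIRT1 or Bcl-2 would be a useful supporting measurement.

The ejection fraction difference should be a fair estimate of the effect of systemic miR-34a silencing, perhaps slightly conservative relative to complete loss. If miR-34a contributes as expected, the inhibitor group will lie between doxorubicin alone and saline, probably most clearly at six weeks. Divide the difference between the two doxorubicin groups by the difference between saline and doxorubicin alone to estimate the fraction of functional damage that silencing prevents.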